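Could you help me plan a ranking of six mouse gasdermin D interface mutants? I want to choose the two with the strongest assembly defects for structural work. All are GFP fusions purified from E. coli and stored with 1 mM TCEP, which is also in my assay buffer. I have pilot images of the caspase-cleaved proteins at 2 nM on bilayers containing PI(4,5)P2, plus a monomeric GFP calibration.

Most people would rank by spot brightness, but your TCEP can suppress membrane binding even for wild type, leaving you ranking whatever survived washing. Exchange the proteins and caspase into reductant-free HEPES saline and repeat. Compare dilution-corrected spots per area first, and sizes second. Findings vary between laboratories, so include wild type with 1 mM TCEP as a check. Before protecting any cysteines, test for S-acylation, which can occur even in E. coli. Block with N-ethylmaleimide, cleave with hydroxylamine, capture and immunoblot, including no-hydroxylamine and C192A controls.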